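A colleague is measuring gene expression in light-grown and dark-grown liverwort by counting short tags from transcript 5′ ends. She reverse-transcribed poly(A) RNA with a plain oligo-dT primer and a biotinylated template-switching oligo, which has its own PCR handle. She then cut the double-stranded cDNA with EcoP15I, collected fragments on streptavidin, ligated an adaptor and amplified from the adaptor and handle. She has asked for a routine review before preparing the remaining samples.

Put 5′ biotin-TEG on the oligo-dT primer as well as on the switching oligo, and remake the first library to match. A plain primer can yield byproducts containing its own sequence, which the modification suppresses. Her choice looks sensible because the beads should collect 5′ ends. However, the poly(A)-end fragments that will now bind lack the switching oligo's handle and should not amplify exponentially. Evidence for the benefit is thin and its size unknown, so she should check what fraction of unfiltered pilot reads contains the primer sequence in either orientation.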